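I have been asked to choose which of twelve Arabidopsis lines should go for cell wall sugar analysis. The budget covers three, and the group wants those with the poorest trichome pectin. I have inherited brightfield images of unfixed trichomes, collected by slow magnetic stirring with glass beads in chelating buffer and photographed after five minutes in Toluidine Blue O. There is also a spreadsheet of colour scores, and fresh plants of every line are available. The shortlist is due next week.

I could sort the spreadsheet and send the palest three, but what would pale mean? Gently stirred trichomes mostly look clear or faint at five minutes, even though they become pink-purple by an hour. Vortexed ones colour within five minutes, probably because they are injured. I might therefore spend the budget on the lines whose cells best survive collection. Rescoring only coloured cells or broken tips would also tie my answer to damage. I need to restain for about an hour.

First, I will collect fresh trichomes from every line with identical stirring speed and duration. For each, I will put 20 µL of rinsed suspension and 20 µL of 0.02% (w/v) aqueous dye in a capped tube, making 0.01%. The tubes will sit in darkness at room temperature, with 60 minutes as my default.

That default has only qualitative support, and my lines might take up dye at different rates. Before running all twelve, I will follow the wild type and a few contrasting lines at 5, 30, 60 and 120 minutes, alongside a vortexed sample as a dye control. Everything then gets one shared time at which all the pilot lines have reached a plateau.

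Next I will make aqueous mounts and tally whole cells under brightfield as pink-purple, blue-green, mixed or faint/unstained, with every trichome examined in the denominator. Speckled pink-purple counts too. Clumps stuck to the cells are probably leaf debris, so I will disregard them and skip gradient purification, which would not help uptake anyway. I will not read missing blue-green as proof that lignin is absent.

Wherever many cells stay pale, I will extend the incubation before blaming the genotype or the chelator. Lines that remain weak will get Ruthenium Red, which is not visibly sensitive to how the cells were released. Only then will I choose three.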